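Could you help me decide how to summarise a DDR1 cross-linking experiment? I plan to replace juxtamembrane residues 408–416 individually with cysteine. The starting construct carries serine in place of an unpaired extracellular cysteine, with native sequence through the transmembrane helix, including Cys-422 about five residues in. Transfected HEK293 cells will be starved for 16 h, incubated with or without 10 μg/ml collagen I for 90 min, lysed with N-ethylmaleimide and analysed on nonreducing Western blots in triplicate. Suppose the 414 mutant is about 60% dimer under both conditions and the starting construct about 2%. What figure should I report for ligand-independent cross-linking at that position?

Cysteine scanning was developed largely on membrane proteins with no competing reactive thiols. It assumes that the engineered cysteine supplies the cross-link, that bonds form before lysis, and that band intensities reflect the amounts of monomer and dimer. The question is whether this construct meets those conditions despite retaining Cys-422.

If Cys-422 supplied the bond, the dimer would say little about position 414. However, about five residues into the helix, it lies in a poorly hydrated environment that disfavours thiolate formation and is largely inaccessible to oxidising enzymes. The starting construct also contains it and gives only 2% dimer. To explain the result, a substitution eight residues away would have to increase its cross-linking roughly thirtyfold. A mixed 414–422 bond is also unlikely, since it would join a residue outside the bilayer to one within it, whereas the two copies of 414 sit at the same height in an oxidising environment. A C422S version could test this formally, but is not needed to report the result.

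Oxidation after lysis could also inflate the dimer band, but N-ethylmaleimide rapidly caps exposed thiols, so this is unlikely to account for much of a 60% signal. Bonds formed in the cell accumulate over time, possibly from biosynthesis onwards. The percentage therefore measures cross-linking yield, and does not give the fraction of receptors that are noncovalent dimers at any moment.

The figure to report is about 60% cross-linked at position 414 without collagen, unchanged by collagen, alongside about 2% for the starting construct. Calculate it as dimer divided by dimer plus monomer within each unsaturated lane, and give the mean and spread of the triplicates. Subtracting the background gives about 58%, which changes nothing in the interpretation.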